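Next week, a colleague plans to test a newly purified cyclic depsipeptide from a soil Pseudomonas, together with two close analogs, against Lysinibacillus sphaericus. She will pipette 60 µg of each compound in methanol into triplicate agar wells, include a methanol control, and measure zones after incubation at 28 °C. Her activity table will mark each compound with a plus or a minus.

The replication and control are sound, but the single dose needs changing. Against this bacterium on King's B agar, one cyclic depsipeptide works best at about 5 µg per well and gives no zone at ten times that. At 60 µg, such a compound would earn a false minus in every replicate. The cause is unknown, and she must find the best dose for her own compounds.

She should dilute one stock per compound to deliver 0.05, 0.5, 5, 50 and 100 µg in 50 µL, using 7 mm wells and keeping her triplicates and control. She should record concentration too, since either it or mass might govern the loss.

If zones decline, she should add intermediate doses and report the lowest active, best and highest active doses without fitting a rising curve. Repeating the high-dose blanks beside an active dilution of that stock, on one plate, excludes dead stock and an insensitive lawn.

The analogs may really be inactive, but none should receive a minus until its whole series is blank.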